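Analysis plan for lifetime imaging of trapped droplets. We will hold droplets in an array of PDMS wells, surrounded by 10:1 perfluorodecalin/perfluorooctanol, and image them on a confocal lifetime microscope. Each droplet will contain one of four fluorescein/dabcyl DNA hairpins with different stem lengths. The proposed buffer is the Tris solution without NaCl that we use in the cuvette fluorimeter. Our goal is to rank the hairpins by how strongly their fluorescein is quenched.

The detail that matters is the pairing of a buffer lacking NaCl with perfluorodecalin/perfluorooctanol droplets. In flowing droplets in this carrier, low salt distorts the decay of a fluorescein/dabcyl hairpin, although its cuvette decay is indifferent to the same salt change. Fluorimeter results therefore cannot validate the proposed buffer, and our ranking could partly reflect the droplets.

We will instead start from 150 mM NaCl, which eliminates the distortion for that hairpin. All aqueous feeds will contain this salt with 25 mM Tris at pH 7.5 and 0.2 mM MgCl2, and each probe will be at 1 µM.

Our sequences and stationary droplets go beyond the system in which the remedy is known to work. For each hairpin, we will therefore split one folded, equilibrated sample between droplets and a cuvette, and record repeated decays from both on the same microscope. Differences in lifetimes or amplitudes exceeding repeat scatter will be attributed to the droplet format. Hairpins whose two decays agree will enter the ranking, using their values at 150 mM NaCl.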